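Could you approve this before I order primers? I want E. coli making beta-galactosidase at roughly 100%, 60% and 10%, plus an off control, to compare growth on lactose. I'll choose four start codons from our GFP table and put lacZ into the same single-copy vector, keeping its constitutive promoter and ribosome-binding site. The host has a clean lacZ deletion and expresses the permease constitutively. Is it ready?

Background enzyme from the chromosome would be the usual worry, but your deletion disposes of that. What concerns me is that your percentages are measured on one thing and assigned to another. A calibration silently assumes that its original conditions still apply. An RNA probe quenched by BHQ1 in solution, for example, can glow in a gel, probably through chemical change to the quencher, so the solution's correction underestimates cleavage.

Your changed condition is the coding sequence, which probably affects initiation through RNA folding and alternative starts. Your "60%" might be nearly full strength, leading you to conclude that losing enzyme costs nothing. Your "off" strain might grow.

So it isn't ready. Codon strengths can differ severalfold and reorder between genes, even for the common starts and with everything upstream unchanged. Check lacZ's first codons for in-frame starts, then order a primer with NNN at its start. Assay about 100 colonies against the ATG parent and keep those nearest your targets. Sequence, rebuild and retest them, and use empty vector as the off control.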